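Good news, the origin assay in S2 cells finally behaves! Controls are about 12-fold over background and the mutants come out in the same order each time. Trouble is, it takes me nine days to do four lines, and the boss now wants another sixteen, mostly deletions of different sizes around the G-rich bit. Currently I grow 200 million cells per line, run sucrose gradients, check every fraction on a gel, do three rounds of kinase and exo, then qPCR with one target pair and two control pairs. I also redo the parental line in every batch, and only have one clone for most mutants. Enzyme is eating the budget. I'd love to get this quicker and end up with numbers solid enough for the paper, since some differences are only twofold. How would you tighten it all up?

I'd cut the gel work and enzyme use, and spend the savings on matched amplicons, clones and independent preps, since those will carry the twofold claims.

1. Check primer positions first. A deletion that pulls your amplicon 100 to 200 bp towards the start site could mimic a twofold gain. Where spacing changes, use pairs at the same distance from the retained G-rich motifs, within about 20 bp, calibrated on each line's genomic DNA. Initiation may not follow those motifs in S2 cells, so profile key mutants at several positions on both flanks.
2. Pilot the shortcuts on the parental line and one modest mutant. Try 100 million cells, and split the material to compare two digestion rounds with three. Keep whatever preserves about 12-fold enrichment and the mutant's ratio. Together these could cut enzyme use by about two thirds.
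3. Standardise the gradients and collect fixed fractions, checking just one gradient per spin on a gel.
4. Freeze pellets at matched density ahead of time, fill all six buckets if you have them, and start the next spin while the previous batch digests.
5. Keep the parental in every batch, because it anchors your comparisons. Shuffle mutants between batches and buy one enzyme lot.
6. Keep both control pairs, normalising to an endogenous origin and using background as a quality check.
7. Screen all sixteen twice, then give the mutants that matter two or three clones and at least four preps overall. Analyse log ratios with batch included.

Start deriving extra clones now, as that's the slowest step, and check copy number because S2 cells are aneuploid.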